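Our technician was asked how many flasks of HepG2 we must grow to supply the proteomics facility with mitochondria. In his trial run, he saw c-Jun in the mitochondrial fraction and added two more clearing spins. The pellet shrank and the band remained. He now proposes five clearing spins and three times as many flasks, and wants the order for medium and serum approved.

Hold the order until he has blotted the original, single-spin fractions for histone H3. His estimate assumes that c-Jun signals leftover nuclei, but both c-Jun and Jun-D are also mitochondrial residents in HepG2. Further spins can therefore waste mitochondria without ever clearing the band. He should load equal protein and confirm strong nuclear H3. If a long exposure reveals almost none in the VDAC1-enriched fraction, calculate the flask number from the single-spin yield. Budget for extra clearing only if H3 is clearly there.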